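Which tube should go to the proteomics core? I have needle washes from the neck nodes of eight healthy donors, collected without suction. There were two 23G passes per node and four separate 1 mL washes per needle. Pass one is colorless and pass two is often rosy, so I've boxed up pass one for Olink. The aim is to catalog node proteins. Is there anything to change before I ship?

Swap in the first wash from pass two, unpooled. Colorless can simply mean that little was collected. With microliters diluted into a milliliter, yield is limiting, and the repeat puncture tends to give fuller, more reproducible profiles.

Test the rosy color with a control: load an identical needle with the donor's finger-prick blood, wash with 1 mL of PBS, and process identically. Using one detection threshold, expect many aspirate proteins that this control lacks.

The evidence is preliminary, so send both first washes from a few donors and compare abundance and between-donor agreement.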